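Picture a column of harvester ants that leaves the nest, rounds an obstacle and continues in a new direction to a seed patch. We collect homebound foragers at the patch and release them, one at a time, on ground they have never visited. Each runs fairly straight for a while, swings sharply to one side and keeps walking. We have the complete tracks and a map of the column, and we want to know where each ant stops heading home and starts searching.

Test where the ants go after that swing before you call it search. The convention is to cut the track there, but an ant from a bent route may be switching to the next leg, even without pheromone or familiar views. Cutting would put search a whole segment too early.

So keep recording, for about five minutes with legs of two to three metres. Measure each leg's length, width and homeward bearing, allowing ±arctan(half-width/length) on the bearing. Slide your map until the capture point lies on the release point, and you have a fictive bend and nest.

Now divide the tracks at turns over 60° that hold for at least 20 centimetres, taking each segment's heading from its own start. Run a Rayleigh test on all the first segments, then the second, and so on. Z equals nr², where n counts ants and r is the length of their average unit heading vector. Scatter fits search, though a small sample can conceal a direction.

Where headings cluster, compare the mean's 95% confidence interval with the bearings of the legs, bend, nest and release point. The next leg means support for retracing, the release point suggests backtracking, and no match stays unexplained. Notice that we judge by bearing. Retracing ants may turn only 40–80% of the way to the bend.

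Could they simply be aiming home? Compute the nest bearing from each turning point, atan2(eastward offset, northward offset), and compare it with that ant's heading in a paired circular test.

To find the trigger, give some far-end ants 20 seconds at the bend before displacement, and have others walk the outer leg's first half twice. If only the walkers switch, that implicates path integration, their running tally of distance and direction.

The evidence comes from one species, and separate memories for each leg remain an inference, so let your own ants' headings decide.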